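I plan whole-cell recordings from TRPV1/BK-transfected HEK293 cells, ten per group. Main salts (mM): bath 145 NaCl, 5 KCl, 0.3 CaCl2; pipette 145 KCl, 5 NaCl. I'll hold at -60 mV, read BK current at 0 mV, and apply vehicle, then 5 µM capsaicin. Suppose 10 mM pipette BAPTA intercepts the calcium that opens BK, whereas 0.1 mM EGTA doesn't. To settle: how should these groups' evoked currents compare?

The BAPTA/EGTA comparison is classically used with voltage-gated calcium channels, and relies on separating the calcium source's own current from the response. TRPV1 passes a large nonselective current, so could that masquerade as BK? Your nearly equal monovalent cation totals put its reversal within a few millivolts of zero, whereas potassium reverses near -85 mV. At 0 mV, TRPV1 would need roughly twenty times BK's active conductance to match its current. With both channels expressed, a small residual is much likelier, particularly if you correct the junction potential.

The method also needs calcium entry at the test voltage. Zero net TRPV1 current doesn't prevent that: even 0.3 mM external calcium is thousands of times the buffered internal level, so influx continues.

Given your premise, capsaicin should evoke a substantial outward current at 0 mV with EGTA and a much smaller one, possibly near zero, with BAPTA. Vehicle should do little in either group. Both should retain inward TRPV1 current at -60 mV, perhaps desensitising less with BAPTA, confirming that the calcium source still opens. This would show calcium-mediated coupling, although with a hundredfold difference in buffer concentration it would not establish the distance between channels.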